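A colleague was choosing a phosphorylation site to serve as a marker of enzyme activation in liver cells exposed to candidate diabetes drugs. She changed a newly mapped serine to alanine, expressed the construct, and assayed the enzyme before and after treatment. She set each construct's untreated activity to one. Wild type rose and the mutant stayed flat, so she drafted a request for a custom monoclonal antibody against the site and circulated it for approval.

The order should wait until we know whether her mutant works in untreated cells. Setting every baseline to one erased that information. A disabled enzyme would also stay flat, and we might buy an antibody against a site that does not control activation.

She should return to the raw untreated activities, confirm equal expression, and include an empty-vector control. The quantity to calculate is (M − V)/(W − V), for mutant M, wild type W and vector V. A value near one, within replicate variation, makes her mutant usable. A value near zero makes the flat response uninformative.

I would also have built glutamine from the start, and she should add it now. Resemblance to serine is an unreliable guide: at phospholipase D1 Ser-505, alanine reportedly destroys basal activity, while glutamine removes the site and leaves a working lipase. This is only one precedent, so her own baselines must decide.

She can then repeat treatment with whichever mutant passes. A lost response, with continued kinase activation and reduced mutant phosphorylation, would support the purchase.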